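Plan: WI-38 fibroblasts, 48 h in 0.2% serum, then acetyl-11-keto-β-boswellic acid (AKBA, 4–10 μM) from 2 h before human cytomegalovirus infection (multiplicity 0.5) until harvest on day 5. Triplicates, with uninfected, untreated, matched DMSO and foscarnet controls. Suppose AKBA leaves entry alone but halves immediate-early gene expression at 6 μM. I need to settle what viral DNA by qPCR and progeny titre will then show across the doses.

Immediate-early proteins switch on the early genes that replicate the viral genome, so reducing them should lower both DNA and progeny. At multiplicity 0.5, day 5 mainly reflects the first replication cycle plus some early spread, and AKBA is present throughout, limiting recovery.

Host toxicity could mimic this, particularly as 0.2% serum leaves more of a lipophilic drug unbound. To explain a severalfold fall, however, it would need to cause substantial cell loss or metabolic injury. AKBA generally kills cells at roughly tens of micromolar, and quiescent fibroblasts are little affected by purely antiproliferative actions. I therefore doubt toxicity will dominate, although the margin is narrowest at 10 μM. Measuring viability in uninfected, AKBA-treated wells under the same serum conditions and exposure time would confirm that.

Expect viral DNA per cell and progeny titre both to fall with dose relative to DMSO. As a rough estimate, the reduction should be modest at 4 μM, twofold or more at 6 μM and greatest at 10 μM. Titre will probably fall at least as much as DNA, although halving immediate-early expression does not fix either ratio exactly. Foscarnet should strongly suppress both, with its residual DNA approximating the input background.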